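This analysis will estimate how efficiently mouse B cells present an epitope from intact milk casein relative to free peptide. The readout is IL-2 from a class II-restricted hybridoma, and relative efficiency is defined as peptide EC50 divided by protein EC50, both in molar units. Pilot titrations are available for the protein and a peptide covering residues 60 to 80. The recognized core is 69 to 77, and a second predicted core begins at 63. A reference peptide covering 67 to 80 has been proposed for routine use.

The reference must be validated first, because any potency lost through shortening enters the efficiency estimate directly. If trimming makes the reference five times weaker, the protein will appear five times more efficient with no change in processing. The proposed start at 67 keeps the conserved contacts two residues before the core, but more distant native residues can also contribute severalfold.

**Choice of reference.** With the first core position (P1) at 69, we will start at 69 − 4 = 65, or P-4, and keep 65 to 68 native. This already removes the second core's P1 at 63. We will not cut farther to eliminate its remaining anchors, since those residues may support the recognized register. The core will remain native, because anchor substitutions can impair recognition even when binding improves.

**Validation panel.** We will compare 60–80 with 65–80, 66–80 and 67–80, all with the same terminal chemistry. A fifth peptide will be 65–80 with glycines at 65 and 66. Its difference from native 65–80 will measure the side-chain effect, and its difference from 67–80 will measure the length effect. It will serve only as a control, since glycines may restore just part of the activity.

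**Fitting and acceptance.** The peptides and protein will be titrated together in at least three independent experiments. Each curve will be fitted to response = baseline + (maximum − baseline) × dose / (EC50 + dose). A shortened reference must preserve both the parent's EC50 and its maximum. If none does, we will use 60–80. Improved activity after disrupting the second core would suggest competition.

**Final estimate.** We will calculate the EC50 ratio within each experiment and report its geometric mean and confidence interval, together with the fitted maxima and the reference's boundaries.

**Limits.** The P-4 default rests largely on a single epitope and allele. A shorter reference is acceptable if it passes validation.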